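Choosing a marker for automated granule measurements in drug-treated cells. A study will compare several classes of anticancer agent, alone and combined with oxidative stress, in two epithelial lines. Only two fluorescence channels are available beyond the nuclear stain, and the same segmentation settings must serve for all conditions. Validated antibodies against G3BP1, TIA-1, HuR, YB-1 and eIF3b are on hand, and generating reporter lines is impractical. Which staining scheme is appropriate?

Stain for G3BP1 and eIF3b, segmenting on G3BP1 and measuring eIF3b enrichment within each object. G3BP1 gives bright granules against a diffuse cytoplasmic background, which suits fixed settings. eIF3b supports their identity as canonical stress granules and helps outline the cytoplasm.

The others are less dependable across anticancer agents. HuR and TIA-1 are largely nuclear and can move into the cytoplasm after transcription inhibition or DNA damage, changing the background, while YB-1 can move into the nucleus.

Use Alexa Fluor 488 for G3BP1 and 647 for eIF3b, with primaries of different species or isotypes. Image drug-treated, unstained wells first. If doxorubicin or a similar compound contaminates the green channel, put G3BP1 in far red throughout, bearing in mind that mitoxantrone fluoresces there.

Detect spots by local contrast, tune the settings on vehicle and arsenite controls (0.5 mM, 45 minutes) from both lines, then lock them. Report the percentage of positive cells and granule number and area per cell, excluding rounded or dying cells.

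Avoid requiring eIF3b for an object to count, because some stresses, including hydrogen peroxide, can produce granules with little eIF3. Report those separately and confirm them in parallel wells with G3BP1 and TIA-1. That pair is also the better main scheme if a pilot shows that such granules predominate, provided segmentation stays on G3BP1.

If a drug suppresses granules, especially a transcription or kinase inhibitor, stain parallel wells for HuR and G3BP1, with and without stress, before crediting its nominal target. A nuclear to cytoplasmic HuR ratio below vehicle indicates relocation of nuclear RNA-binding proteins, which can accompany granule loss despite intact eIF2α phosphorylation, though it is not a proven cause.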